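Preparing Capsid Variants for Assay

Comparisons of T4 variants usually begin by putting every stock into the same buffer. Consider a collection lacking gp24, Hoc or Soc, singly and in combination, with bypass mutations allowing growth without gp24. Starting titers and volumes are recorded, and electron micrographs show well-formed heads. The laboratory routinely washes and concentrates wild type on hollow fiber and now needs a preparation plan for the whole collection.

A membrane can retain every phage without keeping every phage infectious. In particular, T4 lacking both gp24 and Hoc can lose infectivity on hollow fiber even below about 0.7 bar. Normal micrographs do not exclude this, nor does Hoc's small role in heat and pH tolerance. A single process with a single expected yield is therefore unreliable.

Begin by reading the deletions in combination, and assign every strain lacking both proteins to size exclusion. Equilibrate Sepharose 4B in the final buffer, run it by gravity or at low pressure, and collect the void-volume peak. Divide large volumes among runs. Keep bypass strains cool and near neutral pH, especially those also lacking Soc.

Because the column dilutes, work out the titer required. Plaque and adsorption assays often need no concentration. If yours does, grow a richer lysate, or try precipitation or gentle centrifugal concentration on an aliquot, since neither is known to be safe.

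Before committing any mutant to hollow fiber, pilot a small portion beside wild type, matching the intended pressure, flow and pump passes. Leave an unpumped aliquot in the final buffer for the same period. Titer the input, exchanged material, concentrate, permeate and control in replicate on one day. For each stage, calculate

recovery = (output titer × output volume)/(input titer × input volume).

Volume matters because a titer that doubles during tenfold concentration conceals an 80% loss.

Next, locate any shortfall. Plaques from the permeate indicate leakage, phage in a rinse indicate holdup, and a declining control implicates buffer or temperature. Remaining loss peculiar to the mutant suggests mechanical damage. Scale up only after repeated pilots yield enough, and retiter before use.

The evidence for this sensitivity is narrow. Hoc may brace the head, but another capsid change could contribute, so rely on your own recoveries.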